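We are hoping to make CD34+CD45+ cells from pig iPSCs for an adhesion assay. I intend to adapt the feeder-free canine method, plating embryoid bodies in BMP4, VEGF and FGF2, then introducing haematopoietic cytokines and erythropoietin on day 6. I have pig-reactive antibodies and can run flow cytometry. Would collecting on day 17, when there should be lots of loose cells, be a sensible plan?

Day 17 could be much too late. In canine cultures, this method gives double-positive cells mainly on days 6–7, and they are undetectable by day 9, even as increasingly erythroid round cells accumulate to day 18. Pig timing needs its own check.

Stain floating plus attached cells from replicate wells daily on days 5–9 and on day 17, including viability and isotype controls. Compare live CD34+CD45+ cells per well. Pencil in day 7 for the adhesion assay, and switch if your counts show a clearly higher peak on another day.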